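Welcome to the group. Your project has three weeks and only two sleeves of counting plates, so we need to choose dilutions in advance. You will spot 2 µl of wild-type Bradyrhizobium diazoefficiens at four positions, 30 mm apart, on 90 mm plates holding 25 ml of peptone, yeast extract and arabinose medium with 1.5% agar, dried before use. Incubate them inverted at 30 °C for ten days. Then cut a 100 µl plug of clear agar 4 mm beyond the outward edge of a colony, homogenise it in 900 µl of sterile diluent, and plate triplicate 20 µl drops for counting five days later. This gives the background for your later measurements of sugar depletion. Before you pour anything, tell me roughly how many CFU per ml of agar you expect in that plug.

The question is whether cells have any way to reach that plug. B. diazoefficiens is motile, and arabinose favours expression of its lateral flagella, so swimming deserves a thought. But swimming needs soft agar, typically around 0.3%, and the pores in your 1.5% gel are too small for it. Swarming also needs a softer, wetter surface than a dried plate offers, and incubating inverted keeps condensation from carrying cells across it.

Ten days will let the colony expand and probably turn mucoid, but you are measuring from its final edge, so that growth is already allowed for. Sampling outward also takes you away from the other three spots. Sugar will diffuse through the clear zone, but the cells cannot diffuse with it.

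Could the cut itself catch the colony? Your agar is about 4 mm deep, so a 100 µl plug is nearly 6 mm across. If it were centred 4 mm out, its rim would clear the colony by only about 1 mm. That is still clear agar, though it leaves little room for a slip that picks up slime.

As for what you could detect, your homogenate is a tenfold dilution, so three 20 µl drops together sample 6 µl of agar. A single colony would correspond to about 170 CFU per ml. Five days gives small colonies with this slow grower, but slow growth is no reason to expect cells in the plug, and further dilutions would only spend plates on more blanks.

So I expect essentially zero CFU per ml, which you would record as below about 170, and I am quite confident of that. Plate only the undiluted homogenate, and measure the 4 mm to the near rim of the plug so that your cutter stays well clear of the colony.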